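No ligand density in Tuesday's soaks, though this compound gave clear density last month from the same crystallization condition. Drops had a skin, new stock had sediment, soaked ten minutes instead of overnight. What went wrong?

Most likely too little compound reached the site, with the short soak as the main cause and the stock a close second.

1. The soak was too short. Ten minutes can be enough for a soluble fragment, but larger or poorly soluble compounds often need hours. Go back to overnight in a sealed well.

2. The stock was weaker than intended. Sediment suggests undissolved or precipitated compound, which is common in DMSO that has taken up water. Remake it in dry DMSO, warm and sonicate until clear, and match last month's final compound and DMSO concentrations. If it won't dissolve at a concentration that worked before, check the lot and salt form, and confirm its identity by LC-MS.

3. The skin got in the way. It is usually denatured protein or dried PEG, and can coat crystals and slow entry. Use fresh drops, or peel it away with a loop and move the crystals into 2 µL of soaking solution made up in mother liquor.

The quickest check is to spin the new stock and compare its supernatant with the old one by UV or HPLC. A much lower signal implicates the stock, while a match points to time or skin. Also compare Tuesday's unit cell, resolution and difference map with last month's, since a different crystal form could block the site.

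For the next attempt, soak three skin-free crystals overnight with fresh stock and three for ten minutes. Add an overnight set with the old stock if any remains. Density only after the long soaks confirms that time was limiting, while density only with the old stock points to the new material. Keep compound in the cryoprotectant at the soaking concentration and freeze promptly, because a weak ligand can wash out quickly.

If those are still empty, co-crystallize after incubating the protein with 1 to 2 mM compound for an hour, solubility permitting, and spinning out any precipitate.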